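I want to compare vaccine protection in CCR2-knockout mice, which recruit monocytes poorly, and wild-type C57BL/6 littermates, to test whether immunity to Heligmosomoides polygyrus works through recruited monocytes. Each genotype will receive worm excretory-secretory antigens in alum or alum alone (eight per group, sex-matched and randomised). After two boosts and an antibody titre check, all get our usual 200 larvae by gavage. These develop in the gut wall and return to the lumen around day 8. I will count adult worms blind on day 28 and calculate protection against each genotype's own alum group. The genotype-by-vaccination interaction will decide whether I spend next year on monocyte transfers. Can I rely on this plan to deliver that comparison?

The comparison requires that control mice retain worms until day 28, that both genotypes respond to vaccination, and that all four groups reach the count intact.

C57BL/6 mice generally sustain a primary infection beyond four weeks, so the endpoint is suitable. Any effect of CCR2 on baseline burden is addressed by each genotype's own alum group, provided protection is compared proportionally. Littermates, randomisation and blind counting cover the main sources of bias. Eight per group could miss a subtle interaction, but is reasonable for the large loss of protection that would justify a year of transfers.

CCR2 deficiency could weaken priming with alum as well as the later attack on larvae. The titre check would reveal a major antibody defect, and transfers at challenge would themselves help separate those roles.

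Reaching day 28 is less secure. The dose of 200 larvae is described as usual, but nothing stated shows that these knockouts tolerate it. Larvae injure the gut wall on entry and again on emergence around day 8, exposing tissue to intestinal bacteria. Recruited monocytes help contain those bacteria and repair the damage. A dose tolerated by wild-type mice could therefore cause severe inflammation or sepsis in knockouts during the first two weeks.

This is an unmeasured risk, but it would fall hardest on the alum-only knockouts, which have neither normal recruitment nor vaccine protection. That group is the denominator for knockout protection. Losing even three of eight would leave a small, selected set of survivors, possibly those with the fewest worms, which could make the vaccine appear less effective in knockouts and mimic the predicted result. Heavier losses would prevent the comparison altogether. Neither blinding nor titres would repair this, and it would emerge only after the whole immunisation schedule had been completed.

The plan cannot yet be relied on at that dose. First give 200 larvae to about five unvaccinated knockouts and five littermates, following weight and condition to day 28 under defined humane endpoints and then counting worms. If the knockouts remain well and infected, run the experiment unchanged. Otherwise, establish a lower tolerated dose and use it in all four groups.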